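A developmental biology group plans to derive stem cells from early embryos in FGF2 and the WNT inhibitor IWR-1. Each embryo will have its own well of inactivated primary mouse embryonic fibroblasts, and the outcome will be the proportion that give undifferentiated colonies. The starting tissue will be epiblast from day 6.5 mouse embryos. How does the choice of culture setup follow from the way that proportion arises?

Go ahead on the primary fibroblasts, using the established mouse protocol.

To see why, start with what the proportion counts. An embryo scores as positive only if its cells survive dissection, attach and multiply without differentiating. The medium and the feeder both affect those events. The fraction of positive embryos therefore describes a particular tissue in a particular medium on a particular feeder.

It follows that a feeder can become limiting when a protocol moves to a new species. This happens with stage X Rugao yellow chicken blastoderm in FGF2 and WNT inhibitors. Roughly one embryo in ten gives stem-like colonies on primary mouse fibroblasts, while most or all do on the STO line, for reasons that are unknown. For that material, you would derive on STO.

Here the tissue is mouse epiblast, for which this medium and these feeders are an established combination. No change of species is involved, so the procedure is the ordinary one.

1. Plate the inactivated fibroblasts on gelatin the day before, at the protocol's usual density, and confirm that they form a healthy layer.
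2. Dissect each epiblast free of extraembryonic tissue and visceral endoderm, so that the outgrowth starts from the intended cells.
3. Place each epiblast in its own well with the protocol's FGF2 and IWR-1 concentrations. Separate wells keep each outcome tied to one embryo.
4. Change the medium on the usual schedule and look for flat, compact colonies.
5. Passage the outgrowths onto fresh feeders and confirm their identity with markers such as OCT4 and SOX2.
6. Divide the number of embryos giving confirmed colonies by the number plated. Report that fraction with the strain, stage, medium and feeder.

Prepare the primary fibroblasts as usual and schedule the dissections.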